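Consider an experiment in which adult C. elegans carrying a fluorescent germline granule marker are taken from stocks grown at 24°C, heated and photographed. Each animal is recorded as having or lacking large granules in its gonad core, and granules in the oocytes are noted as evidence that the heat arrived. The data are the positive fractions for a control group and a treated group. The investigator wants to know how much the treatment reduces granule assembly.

Let p be the probability that a heated control forms large core granules, and suppose treatment multiplies it by r. The expected difference between groups is then

D = p − rp = p(1 − r).

Thus p caps the detectable effect, and p depends on upbringing. It is around 0.9 after rearing at 20°C but below 0.1 after rearing at 24°C. A treatment that halves the response opens a gap of about 45 percentage points in the first case and under five in the second. Oocyte granules and hsp-16.2 induction persist in both cases, so they cannot certify that p is high.

It follows that every group should grow at 20°C from hatching, with a marker that remains visible there. Take animals 18–20 hours past mid-L4, apply 31°C for three hours, and image immediately. Count large core granules, excluding perinuclear P granules, and verify that unheated animals are nearly all negative. Estimate r as the treated positive fraction divided by the control fraction.

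These values of p have limited support, so measure yours by heating controls from both rearing temperatures.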